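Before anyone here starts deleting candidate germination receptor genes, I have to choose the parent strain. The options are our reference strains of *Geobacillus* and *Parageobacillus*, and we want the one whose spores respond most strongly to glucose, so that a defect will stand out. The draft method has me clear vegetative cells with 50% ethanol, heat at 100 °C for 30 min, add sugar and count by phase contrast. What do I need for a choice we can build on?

I need a parent that germinates in our assay, and this draft would deny me one. In these organisms, ethanol purification followed by heat activation essentially abolishes the glucose response. Each treatment activates the spores when used alone, so my cleanup is already doing the job intended for the heat. With both, I would be ranking values near zero, and later a real receptor mutant would look just like its parent.

I will therefore cross out the heating. For each candidate, I will grow three preparations in liquid TYE for four days at 55 °C and 250 rpm. Each gets one water wash, 1 h in 50% ethanol at 25 °C, and four more water washes. Tween stays out because it makes ethanol activation unreliable.

After 4 h at 55 °C with 100 mM glucose in 25 mM HEPES, pH 7.4, I will score 100–150 spores per preparation, taking dark and grey as germinated. I will choose the strongest consistent responder and write the same unheated method into the mutant protocol.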